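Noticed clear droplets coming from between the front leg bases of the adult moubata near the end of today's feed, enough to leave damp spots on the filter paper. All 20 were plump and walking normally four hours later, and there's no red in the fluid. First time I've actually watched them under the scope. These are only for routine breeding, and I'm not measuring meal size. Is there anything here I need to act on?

No, that's normal coxal fluid. Soft ticks concentrate their meal by passing excess water and salts through glands that open between the first and second leg bases, and moubata often starts while still feeding. Clear fluid and plump, active ticks mean the feed went well.

Just swap the filter paper if it's still damp, to discourage mould, and return them to their usual conditions with the sexes together, as they mate readily after feeding. You can expect eggs in roughly one to three weeks.

After future feeds, a couple of hours on spare filter paper lets them finish draining and keeps the breeding vials dry.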